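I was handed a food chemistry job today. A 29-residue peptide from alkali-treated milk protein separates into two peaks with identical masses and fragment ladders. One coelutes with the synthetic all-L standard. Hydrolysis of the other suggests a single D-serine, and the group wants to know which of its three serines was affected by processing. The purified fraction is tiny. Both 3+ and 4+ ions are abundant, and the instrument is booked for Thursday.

Masses cannot help me, so I need HCD intensity differences. My instinct is to use 3+, since less mobile protons might preserve stereochemical effects. But a lower charge can give a full ladder and no site information. I should first get a central D-serine standard and compare both charges. Without it, 4+ is just my opening guess, because this approach is barely tested across sequences.

I'll start at 20% normalised collision energy, tune for contrast with the all-L peptide, and take about twenty matched spectra of each. After assigning b and y ions within 10 ppm, with charges kept apart, I'll divide by the summed matched intensity. Then I'll calculate sample minus reference for each y²⁺ ion and run t-tests, checking that separate reference runs agree.

The largest significant rise, at y(n), suggests residue 29 − n or its predecessor. I'll report about three residues and seek synthetic confirmation. If nothing rises, I can't clear any serine, especially one near either end.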